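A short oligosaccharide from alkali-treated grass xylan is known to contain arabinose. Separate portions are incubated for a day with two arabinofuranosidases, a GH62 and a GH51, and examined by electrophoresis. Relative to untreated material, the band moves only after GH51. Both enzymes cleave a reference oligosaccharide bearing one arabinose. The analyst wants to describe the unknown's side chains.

Question 1. Must the unknown and the reference have different arabinose linkages?

Answer. No. Matching enzymes to linkages overlooks the surrounding residues. The same linkage can resist GH62 when a flanking xylose bears arabinose or glucuronic acid, while GH51 still cuts it. This pattern therefore suggests decorations on consecutive xyloses. Isolated, uncapped arabinose should respond to both enzymes, and capped arabinose to neither.

Question 2. Would more GH62 or another day of digestion settle the matter?

Answer. It probably would not. The reference shows that the enzyme works, and crowded sites can stay intact through long exposure to an excess. Treating that endpoint as complete debranching would underestimate the arabinose.

Question 3. What is needed before the interpretation is reported?

Answer. Challenge both enzymes with known adjacent and isolated substitutions under the same conditions, because the evidence is sparse and varies among laboratories. Check that complete debranching gives a product that migrates with the expected linear standard. Finally, determine positions and linkages by NMR or tandem mass spectrometry.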